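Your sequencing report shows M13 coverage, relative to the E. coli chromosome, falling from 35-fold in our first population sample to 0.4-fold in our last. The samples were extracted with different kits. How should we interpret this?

The roughly 90-fold drop most likely reflects a real decline in M13, but its size is unreliable because extraction kit and time point are confounded. At face value, 0.4 copies per chromosome is too few for every cell to be infected. It could mean about 1% of cells carrying the original load, or a larger fraction carrying a few copies each.

There are three explanations to consider, and they can overlap:

- Cured, resistant or low-copy cells took over. This is likeliest if the population was passaged without fresh hosts or selection for the phage, because M13 is imperfectly inherited and can be lost whether infection slows or speeds growth. In a rerun, adding about 1% uninfected ancestor at each transfer can maintain it.
- The preparations recovered M13 differently. Kits vary in their recovery of small circles and single-stranded DNA, and standard ligation or tagmentation libraries mainly capture the double-stranded replicative form. A plasmid kit for the first sample and a genomic kit for the last could explain the whole drop, so check that first.
- Deletion variants replaced the full-length phage. Look at coverage along M13, where a peak around the replication origin with little elsewhere would indicate these. Exclude any lac sequence shared with the host if this is an mp vector.

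The quickest way to settle it is to take frozen cells from both time points, wash them well to remove free phage, and run qPCR on boiled lysates for one M13 target and one single-copy chromosomal gene. Include uninfected host as a control. Since qPCR also counts single strands, compare the fold change instead of the absolute ratios. A similar drop confirms the decline, while similar values in both samples implicate the preparation.

If you have viable stocks, PCR on 20 to 50 colonies from each will estimate the infected fraction, and supernatant titers will show whether infectious phage is still being made. For a publishable figure, re-extract both samples and a few intermediate ones in one batch with one total-DNA kit. If only the DNA remains, report an apparent decline and state the kit difference.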